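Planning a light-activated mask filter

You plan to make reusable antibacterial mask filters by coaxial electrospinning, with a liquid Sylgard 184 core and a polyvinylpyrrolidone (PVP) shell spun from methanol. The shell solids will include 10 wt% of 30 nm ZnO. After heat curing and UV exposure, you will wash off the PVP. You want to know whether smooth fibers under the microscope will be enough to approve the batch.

Smooth fibers are not enough. This recipe looks normal with its shell on, yet finishes as a nearly airtight film, and much of its ZnO leaves in the wash. Adding the particles last retains more of them and barely alters airflow in most mats, despite some fiber fusion.

Leave ZnO out of the spinning solutions. Collect at 100 °C, keep the mat at that temperature for another 24 hours, and rinse three times with 5 mL of ethanol. Immerse a 6 cm mat in 9.1 mL of 0.108 mg/mL ZnO in isopropanol, and apply 365 nm light at 5 mW/cm² for two hours. This nominal loading of about 4 wt% kills bacteria under UV.

Before any bacterial assay, measure airflow through fully washed samples. Include several particle-free mats, because these vary widely themselves. Commercial masks pass 80–180 L/(m²·s) at 100 Pa, and particle filtration needs its own test.

Move the ZnO to the end of the process, and make washed-mat airflow your first acceptance check.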